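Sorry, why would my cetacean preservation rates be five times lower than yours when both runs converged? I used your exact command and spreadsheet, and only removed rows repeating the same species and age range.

Removing those rows is almost certainly the reason. In PyRate, each row is one fossil occurrence, and rows with the same species and age range are usually separate finds from different localities dated to the same interval. They look like duplicates, but their number is what the preservation rate is estimated from.

That rate is roughly the number of occurrences per lineage per million years. A species with 20 occurrences over 4 Myr suggests a rate of about five, whereas collapsing them to four distinct age ranges suggests about one. Both runs can converge perfectly well because each is fitting a different dataset.

The quickest check is to compare row counts. If you kept around a fifth of the rows, that explains it. Even a somewhat smaller cut could do it, since sparser records also lengthen the estimated lifespans, lowering the rate further.

Go back to the full spreadsheet, regenerate the PyRate input file and rerun the same command under a new output name, so that old and new logs don't get combined. Expect close rather than identical results, as the fossil ages are drawn randomly within their ranges. Replace your speciation and extinction estimates too, since they depend on those lifespans.

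If you're concerned about real duplicates, check the collection number or locality and horizon. The same species entered twice from one collection should count once, while records from different collections should stay. For Paleobiology Database records, use accepted_name together with collection_no, going back to the original download if the spreadsheet lacks them. Any true duplicates should come out of both our analyses.

If the gap survives restoring the rows, run my generated input file with the same replicate number, then compare PyRate versions and any time-bin file the command calls.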